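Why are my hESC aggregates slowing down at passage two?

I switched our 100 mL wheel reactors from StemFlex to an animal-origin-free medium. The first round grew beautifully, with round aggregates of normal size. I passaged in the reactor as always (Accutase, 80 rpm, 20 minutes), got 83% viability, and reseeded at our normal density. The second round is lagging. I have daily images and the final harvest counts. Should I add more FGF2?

Best answer: First find out how many cells survive your harvest. That 83% describes only cells intact enough to count. In a different medium, the same stirred digestion can lose half or more to lysis and sticky DNA, and later passages may falter. Normal aggregate size won't warn you.

Next time, pull 3 mL while everything is suspended, usually at 40–60 rpm. Spin it down and give it 1 mL Accutase for 20 minutes at 37°C, flicking every five minutes and pipetting only at the finish. Average three counts, divide by three for the concentration step, and multiply by the volume left in the reactor. Your total harvest divided by that number is your recovery. Repeat with a few StemFlex vessels to learn what is normal, and watch for strings or oddly clear liquid.

If the tube does far better on identical enzyme time, I'd suspect shear, so a shorter digest may not help. Slower stirring, dissociating outside the reactor, and Pluronic during culture are worth comparing, though none is proven. Keep StemFlex until recovery, growth and morphology hold for three consecutive passages.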